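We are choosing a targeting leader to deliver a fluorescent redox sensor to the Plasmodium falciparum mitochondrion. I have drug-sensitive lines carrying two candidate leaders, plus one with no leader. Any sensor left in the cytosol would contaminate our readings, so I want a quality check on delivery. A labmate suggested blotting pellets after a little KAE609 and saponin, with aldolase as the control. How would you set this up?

The usual choice is about 10 nM KAE609, ten times the growth EC50, with aldolase loss taken as proof that the cytosol has gone. That could make a poor leader look excellent. Proteins escape unequally, and a cytosolic enzyme can partly remain at 100 nM after aldolase has vanished, yet leave entirely at 1 µM. Mitochondrial and apicoplast signals can survive that higher dose, so rank your leaders there.

1. Synchronize all three lines and use them 30–34 h after invasion in normal-sodium medium. Rings and low-sodium-adapted parasites cannot be relied on to become saponin-sensitive.
2. Test your saponin lot. It must free aldolase from drug-treated trophozoites while sparing vehicle controls.
3. Incubate about ten million infected cells per condition for 2 h with vehicle, 100 nM or 1 µM KAE609. The drug makes cholesterol build up in the parasite plasma membrane, allowing saponin to open it.
4. Leave the drug in, bring saponin to 0.05%, and then wash twice with PBS.
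5. Solubilize pellets in 2% SDS, load equal parasite equivalents, and probe for sensor, aldolase and EXP2. If aldolase is still present, revisit stage and saponin before increasing the drug.
6. Compute retention as (sensor/EXP2 in the treated pellet) ÷ (sensor/EXP2 in the vehicle pellet).
7. Require the leaderless sensor to disappear at 1 µM. This is your most informative control, because the dose was established with isoforms of one enzyme and your sensor may behave differently.
8. Check a soluble matrix marker, since EXP2 says nothing about mitochondrial integrity. Image unfixed, extracted parasites on poly-lysine within about 15 minutes to confirm that the remaining sensor coincides with a mitochondrial marker.

Prefer the leader with higher retention at 1 µM once these controls pass. If retention keeps falling between doses, add concentrations until it levels off before reporting a delivery efficiency.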